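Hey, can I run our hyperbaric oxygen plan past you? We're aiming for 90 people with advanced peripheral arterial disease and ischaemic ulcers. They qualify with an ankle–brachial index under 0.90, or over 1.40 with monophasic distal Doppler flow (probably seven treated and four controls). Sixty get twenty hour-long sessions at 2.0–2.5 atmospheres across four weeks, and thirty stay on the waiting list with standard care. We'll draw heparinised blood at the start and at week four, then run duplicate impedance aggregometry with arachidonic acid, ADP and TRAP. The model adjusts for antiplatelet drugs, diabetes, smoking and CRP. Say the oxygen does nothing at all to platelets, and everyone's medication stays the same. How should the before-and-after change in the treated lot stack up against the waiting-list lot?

The first thing I'd check is your entry criterion. The ankle–brachial index relies on a cuff being able to compress the artery, and calcified vessels often won't compress, so a reading above 1.40 can't establish ischaemia by itself. But you also require monophasic Doppler flow, which doesn't depend on compression, and these patients have ulcers. Misdiagnosis should be uncommon. They also make up almost the same share of each arm, about 12% and 13%, and each person is compared with their own baseline. To create a treatment effect, those few would need large platelet changes over four weeks that differed between arms, and there's little reason to expect that.

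The other question is whether the assay behaves in your patients as it does in healthy donor blood. Whole-blood impedance depends partly on platelet count and haematocrit, which can shift with ulcer inflammation or healing. Stable abnormalities cancel in the change scores, though, and oxygen would have to move those values substantially relative to standard care to matter. I'd expect any such difference to be small over four weeks, and a blood count with each draw would show it. Aspirin or clopidogrel will lower the arachidonic acid or ADP responses, but similarly at both visits.

So you should see about the same before-and-after change in both groups, with an adjusted difference near zero for all three agonists, within sampling error. Both may drift a little, which your waiting-list comparison accounts for. I'd keep the patients with high indices in.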